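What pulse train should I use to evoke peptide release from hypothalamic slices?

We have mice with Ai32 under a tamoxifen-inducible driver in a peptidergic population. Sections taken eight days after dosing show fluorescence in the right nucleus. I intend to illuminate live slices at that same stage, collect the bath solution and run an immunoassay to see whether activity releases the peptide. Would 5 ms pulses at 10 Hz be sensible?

Settle the dosing interval before choosing a train. At eight days, fluorescent neurons may have too little channelrhodopsin to spike, and an empty assay would then say nothing about release. Budget at least three weeks, over which photocurrent may grow to roughly ten times its first-week size. That timing is borrowed from a single spinal line, so it needs checking in hypothalamus.

Patch fluorescent neurons at several intervals after dosing. Hold them at −70 mV, apply a 500 ms light step, and plot peak current against elapsed days. Then switch to current clamp and deliver your 5 ms pulses from rest at 0.1, 2 and 10 Hz, using the illumination intended for collection. Score the fraction that trigger spikes and the scatter in spike timing. Choose an interval and rate that work reliably, and keep both identical across groups.

Don't borrow 10 Hz from another lab, even for a constitutive line. Spinal calretinin and parvalbumin cells can sustain it in slices, whereas Nts-Cre cells in unsliced cord, lit differently, often fail at 2 Hz. The reason for the difference is untested.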